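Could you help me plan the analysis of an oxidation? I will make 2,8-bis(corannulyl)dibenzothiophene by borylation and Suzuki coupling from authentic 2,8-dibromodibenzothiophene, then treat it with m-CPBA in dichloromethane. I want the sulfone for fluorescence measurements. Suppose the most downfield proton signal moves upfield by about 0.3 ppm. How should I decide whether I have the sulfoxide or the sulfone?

You can go directly to the oxidation state. Sulfur loss is a concern when the corannulyl-bearing 2,2′-bis(methylthio)biphenyl is heated with thiolate, where it closes to a dibenzothiophene. Your ring is already closed and has just one sulfur from the outset.

Both oxides show about that upfield shift, so distinguish them by mass. The sulfoxide gains 15.995 and the sulfone gains 31.990. Strong IR bands near 1300 and 1150 cm⁻¹ support the sulfone. Follow the reaction by TLC, add more m-CPBA if sulfoxide remains, and isolate the sulfone as usual.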